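Feeding conditions can govern a result that gets credited to something else. Retinal cells under red light show an increased nitric oxide signal in buffer with pyruvate, no change without fuel, and a decrease with succinate, possibly because the fuels enter respiration differently.

Similarly, ammonia-oxidising archaea given extra ammonium can stop multiplying while still consuming it. They have probably exhausted the pyruvate that removes their peroxide waste. In both cases, a supporting ingredient shapes the outcome.

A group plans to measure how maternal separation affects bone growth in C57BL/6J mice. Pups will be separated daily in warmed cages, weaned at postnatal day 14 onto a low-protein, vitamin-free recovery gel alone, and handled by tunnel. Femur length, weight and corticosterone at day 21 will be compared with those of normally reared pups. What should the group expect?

Only the treated animals receive a simplified diet, so any shortfall will be counted as a treatment effect. Like ammonium for the archaea, the gel supplies energy without guaranteeing growth. Expect lighter pups with higher corticosterone, and suspect shorter femurs too.

Separation cannot take all the credit. With moistened complete chow, the same procedure leaves weight and corticosterone near control values, so the gel effect may partly reflect malnutrition. The group should wean onto that chow, expect little or no resting hormone rise, and add unseparated pups weaned on the same day onto the same food. That comparison isolates what daily separation does to bone.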